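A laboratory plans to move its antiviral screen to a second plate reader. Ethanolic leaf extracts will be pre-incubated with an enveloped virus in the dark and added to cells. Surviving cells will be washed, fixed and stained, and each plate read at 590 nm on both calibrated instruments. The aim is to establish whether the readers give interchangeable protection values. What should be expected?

Crude mixtures are being scored by total activity, which a potent trace ingredient can dominate. In leaf extracts, the chlorophyll derivative pheophorbide A can account for all the protection, even after dark incubation. Reports are mixed, so anyone choosing extracts to fractionate should check by quantifying it and looking for protection beyond what its own curve predicts.

That error, however, requires a conclusion about what caused the protection. Here both instruments measure the same stained wells, and a cell saved by the pigment counts equally on each.

The readers should agree closely within their linear ranges. Proceed with wells spanning low to high protection, normalise each reading to its plate controls, and plot the paired differences against their means. Accept the second reader if the differences fall within the laboratory's usual tolerance.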